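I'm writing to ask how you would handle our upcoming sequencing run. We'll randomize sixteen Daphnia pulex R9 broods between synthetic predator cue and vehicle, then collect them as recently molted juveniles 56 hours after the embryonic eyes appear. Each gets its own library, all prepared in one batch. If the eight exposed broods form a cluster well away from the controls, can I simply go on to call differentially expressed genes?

Yes, go straight on, and keep that cluster in the analysis.

The age at which clusters mislead in R9 is around 42 hours, as the first juvenile instar draws to a close. Broods then sort into two expression groups, with controls turning up in either, and the distance between the groups is larger than the cue response. A treatment that is overrepresented in one group gets credit for that distance.

Your collection is at 56 hours, and freshly molted R9 juveniles show no such grouping then. What does happen at 56 hours is that R9 broods given synthetic cue cluster away from controls. The picture you describe would therefore be their response, and removing those broods would throw it away.

Here is the plan.

1. Carry all sixteen libraries through your normal filtering and normalization.
2. Fit a negative binomial count model with treatment as the only predictor.
3. Control the false discovery rate at your chosen level, and report the fold changes as the effect of the cue.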